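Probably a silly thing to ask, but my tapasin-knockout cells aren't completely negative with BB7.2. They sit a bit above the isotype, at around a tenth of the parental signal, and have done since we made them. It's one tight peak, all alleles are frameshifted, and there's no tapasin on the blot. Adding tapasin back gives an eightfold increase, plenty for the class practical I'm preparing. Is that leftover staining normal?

Yes, that's normal. BB7.2 recognises HLA-A2, which can load some peptide and reach the surface without tapasin. Tapasin improves the amount and quality of loading, so removing it lowers surface A2 without abolishing it. A2 also picks up signal sequence peptides released directly into the ER, which is why even TAP-deficient T2 cells still stain. How much remains varies between cell lines, and a tenth of parental is entirely plausible.

Your single tight peak, stable phenotype, frameshifted alleles and blank blot all fit a clean knockout. The eightfold rescue takes you back to roughly 80% of parental, which is good evidence that the drop is due to losing tapasin. I wouldn't reclone or do any more validation.

For the practical, have the students compare parental, knockout and rescued cells, with an isotype control to show where background sits. Set the voltage so that the isotype and parental peaks are both comfortably on scale, and save those settings for every group. Ask them to overlay histograms and report median fluorescence as a percentage of parental after subtracting background. Percentage positive would be misleading here, because a gate set on the isotype may cut through the knockout peak and turn small staining differences into large apparent ones. If the rescue is transient, gate on a transfection marker if you have one, so untransfected cells don't dilute the effect.

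In the handout, describe the knockout as "A2 low" so that nobody thinks their staining has failed, and keep a set of your own files for any group that loses a sample. The leftover signal also makes a good discussion question: why does some A2 still reach the surface without tapasin, and what would they expect from a beta-2 microglobulin knockout? That one should fall essentially to background, because beta-2 microglobulin is part of the molecule itself.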